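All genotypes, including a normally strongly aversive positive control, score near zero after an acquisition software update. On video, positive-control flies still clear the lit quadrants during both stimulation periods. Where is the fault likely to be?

The fault is most likely in how the recorded stimulus pattern is matched to fly positions during scoring. The flies still avoid the light, so stimulation is working. My best bet is that both periods are now scored against the same quadrant pair, although the lights switch. A PI of -0.8 in one period then becomes +0.8 in the other, and they cancel.

Take one positive-control recording and plot occupancy of a fixed quadrant pair over time, marking the light changes from the video. If occupancy swings strongly and the two reported period scores have opposite signs, correct the pattern labels or sign convention. If it swings but each period scores near zero, check the scoring windows, since a changed frame rate, timestamp unit or start delay could put them in darkness or across a switch. If the trace is flat, overlay the tracked positions and quadrant masks on a frame, because altered cropping, resolution or orientation may have misaligned them.

Comparing configuration files and log columns from before and after the update should reveal the change. Also run an old recording through the current analysis. If it still scores correctly, the difference lies in the new files.

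Keep the raw videos, as these experiments can almost certainly be rescored. Check the fix against a few hand-counted frames, and roll back the update if you need to collect data meanwhile.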